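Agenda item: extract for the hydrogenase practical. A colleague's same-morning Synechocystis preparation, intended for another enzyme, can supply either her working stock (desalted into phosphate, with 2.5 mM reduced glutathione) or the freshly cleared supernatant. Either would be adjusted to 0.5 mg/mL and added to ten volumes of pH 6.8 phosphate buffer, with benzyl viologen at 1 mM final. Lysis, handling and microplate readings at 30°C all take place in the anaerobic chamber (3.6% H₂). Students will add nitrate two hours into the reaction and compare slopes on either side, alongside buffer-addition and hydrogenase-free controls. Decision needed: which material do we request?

Both materials come from the same morning's anaerobic lysis and will be matched for protein, so age, oxygen exposure and loading give little reason to prefer either. What separates them is the small molecules: the working stock has gained glutathione and lost most of what the cells and medium contributed.

Could glutathione reduce the viologen and imitate hydrogenase? After the elevenfold dilution it is about 0.23 mM, with a potential in the region of −200 mV, against roughly −360 mV for benzyl viologen. It should produce very little color, whereas your hydrogen atmosphere at pH 6.8 sits near −365 mV and can reduce a substantial fraction of the dye. Glutathione won't reduce nitrate at a meaningful rate either, and a dilute thiol is more likely to protect the proteins over two hours than harm them.

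Could desalting remove something essential? Hydrogenase stays in the protein fraction with its metal centers, as does nitrate reductase, and viologen exchanges electrons with both directly. Losing NAD(P)H might lengthen hydrogenase activation, but the enzyme has been handled anaerobically under hydrogen, and the slopes that matter come two hours in.

The cleared supernatant sounds less disturbed, yet it retains metabolites that could feed dye reduction independently of hydrogen. If the cells grew in the usual nitrate medium, it may also carry some nitrate or nitrite, which could reoxidize the dye before students add anything. Those amounts might be small after dilution, but they bear directly on a comparison meant to be between nitrate absent and nitrate present. Desalting reduces that risk.

With either material, the slope may change as the dye approaches equilibrium or the enzyme ages. Your buffer addition already shows that, along with dilution and mixing effects, and the hydrogenase-free control covers background reduction. Glutathione is present on both sides of the addition and in the buffer-addition wells, so it calls for no extra control.

Request the desalted working stock with its glutathione, and run the practical as planned.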